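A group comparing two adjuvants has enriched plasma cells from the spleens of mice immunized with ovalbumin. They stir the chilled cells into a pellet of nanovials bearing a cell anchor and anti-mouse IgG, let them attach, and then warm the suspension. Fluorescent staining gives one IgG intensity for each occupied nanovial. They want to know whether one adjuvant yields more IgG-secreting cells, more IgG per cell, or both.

Write each nanovial's signal as S = min(C, L + r × t). Here C is its capacity, L is IgG acquired during loading, r is the capture rate from its resident cell, and t is the warm incubation time.

A non-secretor has r = 0 but still reads L, which comes from all the cells sharing the tube. An adjuvant yielding stronger secretors could therefore also inflate the positive fraction. Ice only reduces release, and washing cannot remove captured IgG, so L must be prevented.

Add unconjugated soluble anti-mouse IgG to the cells at 25 µg/mL before they touch the nanovials. Choose one that does not recognize the coating antibodies, and keep it present through an hour of loading on ice.

The blocker would also lower r, so remove it with two cold strainer rinses before warming. Finally, S tracks r only below C, so limit t to about 30 minutes at 37 °C.

This dose comes from human cells. Check that it dims IgM-positive events relative to an unblocked sample while sparing the brightest secretors.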